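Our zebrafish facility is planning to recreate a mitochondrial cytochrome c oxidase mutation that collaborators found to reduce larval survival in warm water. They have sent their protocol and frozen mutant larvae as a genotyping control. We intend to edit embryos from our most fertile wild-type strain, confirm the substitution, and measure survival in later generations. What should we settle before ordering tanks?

Settle which females provide the eggs. A mitochondrial mutation's effect can depend on a harmless variant in another mitochondrial gene, so a correct edit may yield healthy fish. This is established for one pair of fly variants, but needs checking for yours.

Sequence all mtDNA coding genes from those frozen larvae and your candidate mothers. Use your collaborators' maternal lineage or the closest match, and propagate through daughters, since sires cannot supply missing variants. Confirm the background and a comparable mutation load, then pilot warm-water survival against unedited maternal relatives before predicting losses.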